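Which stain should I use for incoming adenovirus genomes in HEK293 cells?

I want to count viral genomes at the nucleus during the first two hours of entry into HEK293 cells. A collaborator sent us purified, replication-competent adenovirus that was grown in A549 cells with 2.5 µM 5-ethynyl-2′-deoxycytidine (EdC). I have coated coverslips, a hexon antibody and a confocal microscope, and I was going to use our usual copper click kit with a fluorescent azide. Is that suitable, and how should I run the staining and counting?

Yes, your kit is the right one. There is a known difficulty when adenoviral DNA has to incorporate EdC while replicating in HEK293 or HER911 cells. Labeling there stays near background, and you would need 5-vinyl-2′-deoxyuridine with an intercalating acridine orange–tetrazine. Your genomes acquired their label in A549 cells, where EdC works. It is already covalently part of the DNA, and the HEK293 cells only receive it.

1. Bind the virus to the cells in the cold, wash off unbound particles, and warm to 37°C to synchronize entry. Add no further EdC. Pipette gently, because HEK293 cells detach easily.
2. Prepare mock-infected coverslips alongside, plus some with unlabeled virus if your collaborator can supply it.
3. At your chosen times, such as 0, 30, 60 and 120 minutes, fix with 3% paraformaldehyde for 15 minutes.
4. Quench with 25 mM ammonium chloride for 10 minutes, then permeabilize with 0.5% Triton X-100 for 5 minutes.
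5. Immunostain hexon, choosing a color well separated from your azide dye.
6. Apply freshly mixed copper click cocktail as the manufacturer directs, protected from light. Wash and counterstain the nuclei.
7. Collect z-stacks at constant settings. Set the spot threshold from your identically stained negative controls, then count click-positive spots per cell, scoring each for overlap with hexon and with the nucleus.

Expect few genome spots at time zero. An intact capsid largely shields its DNA from azide detection, and genomes become accessible as the particles uncoat.

As with any labeled batch, check how much of it is detectable. Bind an aliquot to polylysine glass, using heat-opened particles so that the DNA is accessible, then fix and stain. Divide the click-positive hexon spots by all hexon spots, and report that estimate with your counts.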